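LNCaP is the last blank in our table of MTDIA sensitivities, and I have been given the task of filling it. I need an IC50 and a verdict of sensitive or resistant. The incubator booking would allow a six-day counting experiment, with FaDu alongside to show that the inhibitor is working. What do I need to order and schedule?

First, I need a longer booking. With added methylthioadenosine (MTA), LNCaP looks resistant at six days and responds to nanomolar MTDIA by day 12. FaDu responds within six, so I could get a perfect control and still enter the wrong verdict. I also need MTA, because LNCaP cultures stay insensitive without it.

I'll seed 125,000 cells per well in six-well plates, in triplicate, in 2 mL RPMI with 10% fetal bovine serum and 1% penicillin-streptomycin. After 24 hours, they get vehicle or 1 nM to 1 mM MTDIA, with and without 20 µM MTA, including MTA-only wells. Fresh medium and compounds go on every 48 hours. Every 96 hours I'll trypsinize, count about 2% with trypan blue and put the rest in a larger vessel.

I'll calculate absolute IC50s on days 4, 8 and 12, using MTA alone as the baseline for the combination. I expect a fall of roughly a thousandfold or more. The table gets the day-12 value and verdict, labeled "12 days, 20 µM MTA."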